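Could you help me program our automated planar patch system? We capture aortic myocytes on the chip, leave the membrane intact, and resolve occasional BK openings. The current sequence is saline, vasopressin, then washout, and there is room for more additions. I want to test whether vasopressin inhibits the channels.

Change the sequence to saline, 1 µM ionomycin, then vasopressin plus ionomycin, with 1.8 mM external calcium throughout. Intact cells on a chip still mobilize calcium in response to vasopressin, stimulating BK and hiding any suppression of your sparse openings. Raising calcium beforehand gives you measurable activity and leaves vasopressin little room to raise it further. It also sustains calcium-dependent signaling, which calcium-free solutions might interrupt. Let each well stabilize in ionomycin and express its subsequent activity relative to that level. Include vehicle wells, and image parallel cells to confirm that calcium stays flat.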